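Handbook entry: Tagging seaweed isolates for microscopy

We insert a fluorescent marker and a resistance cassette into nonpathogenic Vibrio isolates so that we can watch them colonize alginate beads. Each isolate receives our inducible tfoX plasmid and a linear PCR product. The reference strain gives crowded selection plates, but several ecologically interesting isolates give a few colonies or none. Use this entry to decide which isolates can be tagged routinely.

1. **Add qstR downstream of tfoX in the same inducible operon.** TfoX bypasses chitin sensing, but uptake and integration also need QstR, whose supply often depends on quorum sensing. Our standard plasmid can therefore understate capacity more than 100-fold. Keep tfoX, because qstR does little alone. Genes from another Vibrio species can work.

2. **Compare empty vector, tfoX and tfoX-qstR before making deletions.** This costs only a plasmid swap. Include the reference strain, and give every replicate 300 ng of donor with strain-matched 3 kb arms so that DNA supply is comparable.

3. **Divide resistant colonies by viable cells.** Compare on a log scale, since frequencies span orders of magnitude. Record blank plates as below one divided by the viable cells screened.

4. **Judge each gain against its starting level.** Isolates with rare, confirmed transformants are the best prospects, and a large rise suggests that QstR was limiting. Strong transformers should change little, and completely negative isolates may stay negative.

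5. **Check isolates that remain weak with a LuxR-responsive fluorescent reporter.** Use untagged cells. A dim signal in dense culture suggests a locked low-density state, even with intact regulator genes. Deleting luxO may help these isolates, but do not expect it to help those with normal signaling, or rely on added supernatant. Recheck growth and colonization, because the deletion affects many genes.

6. **Measure competence transcripts with and without inducer in remaining failures.** Carrying genes does not guarantee expressing them. Broadly poor induction favors another isolate, whereas normal induction justifies examining donor degradation by Dns.

7. **Measure co-transformation before adding unselected tags.** A better single-marker frequency does not establish that second edits will follow.

Evidence for these rescues is thin, and neither has been compared with dns deletion. Let each isolate's own plasmid comparison guide you.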